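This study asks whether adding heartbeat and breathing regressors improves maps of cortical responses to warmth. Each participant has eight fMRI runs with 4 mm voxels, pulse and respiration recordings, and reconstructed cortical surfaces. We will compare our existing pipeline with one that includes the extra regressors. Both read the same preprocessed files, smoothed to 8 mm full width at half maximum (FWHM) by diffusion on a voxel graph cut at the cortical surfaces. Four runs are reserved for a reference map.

We will compare the pipelines directly within participants.

Equal FWHM can conceal unequal smoothing when one pipeline averages throughout a volume and the other is confined to cortex. With coarse voxels, the confined filter averages far fewer values and may score better for that reason alone. Such a comparison needs an unsmoothed baseline and a Gaussian matched on noise reduction. Here, both pipelines start from the same smoothed files, so every voxel has identical smoothing weights in the two arms. Those controls are unnecessary for our question.

We will fit each model to the four test runs and apply the same statistical threshold. Each map will be scored against one fixed reference per participant, with Dice as the primary outcome and correlation and absolute error as secondary outcomes. We will average scores over runs, subtract the existing pipeline's score from the new one's, and report the mean paired difference with its 95% confidence interval. Between-run reliability will be reported separately. A consistent difference will be attributed to the added regressors at this smoothing setting.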